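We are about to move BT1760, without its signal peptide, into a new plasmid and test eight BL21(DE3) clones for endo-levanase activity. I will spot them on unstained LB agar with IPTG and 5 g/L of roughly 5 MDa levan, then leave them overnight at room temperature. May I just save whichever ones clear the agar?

Save those with cloudy halos too. Active BT1760 cultures can turn a wide area of this agar turbid, so demanding clearing could cost you good clones.

Add an empty-vector spot and note both zone types in the morning. Take plugs from the zones, their edges, remote agar and the control, melt them at 100°C, and run 0.5 µL of each on silica thin-layer chromatography with levan and sugar standards. Proceed with any clone, cloudy or clear, that gives an oligosaccharide ladder absent from the remote and control plugs.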